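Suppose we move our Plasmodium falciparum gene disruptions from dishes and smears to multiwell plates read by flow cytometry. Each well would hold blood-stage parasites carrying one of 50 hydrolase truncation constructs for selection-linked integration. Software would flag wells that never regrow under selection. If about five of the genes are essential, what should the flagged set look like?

Expect dispensable genes in it, possibly as the majority. A cytometer sees only outgrowth, and this disruption technique can fail repeatedly for genes the parasite can spare.

With a failure rate f among those genes, expected flags number 5 + 45f. Dispensable genes dominate once f exceeds one in nine. For 3D7 phospholipases it is very roughly one in six, but measure yours with known dispensable targets.

Export flags as "undetermined", queue them for conditional knockout, and assign essentiality only where confirmed inactivation halts multiplication.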